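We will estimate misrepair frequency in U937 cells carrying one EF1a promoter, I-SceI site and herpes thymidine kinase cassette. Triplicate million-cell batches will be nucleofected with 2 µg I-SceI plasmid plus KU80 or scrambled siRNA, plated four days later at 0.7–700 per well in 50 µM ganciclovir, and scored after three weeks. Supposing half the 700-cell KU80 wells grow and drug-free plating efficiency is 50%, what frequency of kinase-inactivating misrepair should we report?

Let's work back from the wells. If half are empty, the Poisson mean is −ln(0.5), or 0.69 resistant founders per well. Each well received 700 cells, of which 350 could form colonies, so we get about 2 × 10⁻³ resistant cells per clonogenic cell.

Now we follow the cassette forward. Some cells never receive plasmid, some are never cut, and others repair accurately or make small changes that spare kinase expression. All of these die in ganciclovir, while cells with lethal repair disappear anyway. Misrepair that disables the cassette gives survivors, provided four days has cleared enough existing kinase. Residual enzyme could cost us some, but that would only lower the count.

There is also a way into those wells that needs no break. With a single cassette, one silencing event, mutation or chromosome loss confers resistance, and such cells accumulate throughout the stock's growth before nucleofection. Would there be enough to matter? A background of 10⁻⁵, roughly what point mutation might give, would be negligible, but 10⁻³ would be half our signal. Silencing or loss of an integrated transgene in an aneuploid line can reach that level or exceed it, depending on the integration site and culture history. We have no measurement for this clone. The scrambled arm cannot supply one because it also receives I-SceI, and all the triplicates inherit the stock's background.

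So we should report about 2 × 10⁻³, or 1 in 500, as the ganciclovir-resistant frequency. How much of it is misrepair cannot be judged without a test. We need parallel empty-vector or inactive I-SceI batches with each siRNA, corrected for their own plating efficiencies and subtracted. PCR or Southern analysis of survivors would then distinguish rearrangements at the break from intact, silent cassettes.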